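Shake a blood extract with dichloromethane, and a little solvent remains dissolved in the watery layer. This is probably why the enzyme subsequently used to measure oxidised glutathione runs at about half speed. Treating the standards identically corrects the calculated concentration, but does not bring back the lost sensitivity.

A cleanup reagent can thus become a contaminant in its own right, and arithmetic cannot recover a signal that it has pushed below detection.

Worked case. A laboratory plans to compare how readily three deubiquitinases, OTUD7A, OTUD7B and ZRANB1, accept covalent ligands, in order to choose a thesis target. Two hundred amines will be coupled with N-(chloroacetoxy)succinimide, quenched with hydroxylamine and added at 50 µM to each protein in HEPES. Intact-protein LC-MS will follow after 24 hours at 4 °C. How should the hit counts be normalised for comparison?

Hydroxylamine, like the solvent, disposes of one troublesome reagent and then stays behind. Here the vulnerable component is the target itself. OTUD7B and ZRANB1 can lose their MS signal after this quench, probably because they are destabilised, whereas OTUD7A tolerates it despite its close kinship with OTUD7B. Two targets could therefore be dismissed as hard to label merely because they were hard to see. No normalisation repairs that. The blood assay can switch to octanol, but no replacement quencher is established.

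Begin by exposing each protein, under assay conditions, to DMSO, hydroxylamine alone, and amine-free reactions with and without quenching. Where hydroxylamine reduces absolute signal, screen unquenched, provided the corresponding blank is mostly unmodified. Determine background from reagent-only wells and exclude compounds giving multiple adducts. Rank compounds only within each protein and quench condition, then base the choice of target on purified hits, which need no quench and can be tested identically against all three.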